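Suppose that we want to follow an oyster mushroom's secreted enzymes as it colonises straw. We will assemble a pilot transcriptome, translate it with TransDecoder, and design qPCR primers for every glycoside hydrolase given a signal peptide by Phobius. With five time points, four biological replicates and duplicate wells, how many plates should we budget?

Each target takes 40 wells, so the budget turns on the number of targets. That number comes from a program that reads the beginnings of sequences, and those beginnings are another program's guesses. When a feature is recognised partly by its position, a misplaced boundary can change its label.

TransDecoder can begin upstream of the true start codon, pushing a signal peptide inward until Phobius calls it a transmembrane helix. This happens in invertebrate assemblies and is worth suspecting in a fungus, where it would leave real enzymes off the plates.

Check before ordering primers. Take hydrolases with no signal peptide but a helix beginning within about 70 residues, a provisional cutoff. Trim each to the nearest methionine upstream of the helix and rerun Phobius. Add those that gain a signal peptide, then budget 40 wells per target on the corrected list, plus reference genes and controls.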